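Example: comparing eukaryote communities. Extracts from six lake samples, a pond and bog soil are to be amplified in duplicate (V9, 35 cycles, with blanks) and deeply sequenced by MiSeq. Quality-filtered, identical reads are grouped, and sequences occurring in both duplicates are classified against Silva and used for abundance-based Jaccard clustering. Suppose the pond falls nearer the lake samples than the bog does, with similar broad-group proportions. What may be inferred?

Let's draw two levels on the board. At the top we have broad groups, such as alveolates, stramenopiles and fungi, and underneath we have the individual V9 sequences. Our clustering works at the lower level, asking how much of each sample's abundance belongs to sequences it shares with another. Two samples can thus have similar broad proportions while containing quite different members of those groups.

Could keeping only sequences found in both duplicates have created the pattern? That rule removes many PCR and sequencing errors, along with some real, rare organisms, and the losses may be uneven among taxa. To rearrange an abundance-based comparison, though, it would have to remove a substantial share of the reads, or of the shared abundance. With deep sequencing, anything reasonably common should appear in both duplicates. We may lose many distinct sequences while losing few reads, so richness is much more vulnerable than broad composition or clustering. Checking the fraction of reads retained would confirm that.

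We should also ask about 35 cycles, primer preferences and differences in ribosomal gene copy number. These can shift read proportions well away from cell proportions, so we describe our results as sequence composition. But every sample gets the same treatment, and such biases are unlikely to manufacture extensive sharing of identical sequences between pond and lake. The blanks help us exclude shared reagent contamination.

We can therefore infer that this pond's eukaryote community, as measured by V9, resembles the lake's more than the bog soil's does, with more of its abundance in shared sequence types. The similar broad-group proportions are compatible with that, since the differences lie mainly within groups. This fits a distinction between aquatic and soil habitats, although one pond and one bog cannot establish the cause or a general rule.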